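**Freeze the carrier cells, not the free virophage**

Free particles of the mavirus-like virophages of *Cafeteria burkhardae* lose all infectivity when frozen and thawed. The cause is unknown. If your only stock is frozen filtrate, you lose the isolate. Watch for this whenever you plan to bank, ship or pause work with a virophage that must later infect cells.

Going back to the wild host does not reliably replace the stock, because it releases a different virophage mixture from one giant-virus infection to the next. A workable remedy is to let the virophage integrate into a host genome, then clone and freeze those cells.

Start with fresh lysate, filtered twice at 0.22 µm to remove the giant virus, CroV. If the virophage titre is low, amplify it first as described below. Inoculate a host that has no CroV-inducible virophages of its own, such as RCC970, without adding CroV. Allow one week for integration, transferring 1 mL into 20 mL of fresh medium every second day. Use qPCR to choose cultures with 0.1–0.3 virophage copies per host genome, so that few cells should carry more than one. Dilute to 0.3 cells per 200 µL well, grow for a week, screen by qPCR for the virophage polymerase B gene, and cryopreserve positive clones.

To recover virophage, infect a carrier clone with CroV at a multiplicity of infection (MOI) of 0.01–0.1. Filter as before once at least 90% of cells have died. The yield is usually low, so plan one round of amplification in the unmodified host, with virophage at MOI 0.01 or lower and CroV at MOI 0.1. As a working practice, keep the filtrate at 4 °C and use it within two weeks.

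Before trusting the archive, take a frozen vial through the whole recovery in replicate, with CroV-infected unmodified host as a negative control. Confirm that the product multiplies only with CroV, and sequence it. Repeat this occasionally, since recovery after long storage is not assured.

Cloning and induction work for a range of close mavirus relatives, but the method needs a virophage that integrates and reactivates. It misses elements that CroV does not induce and those released too sparsely to clone. Do not assume that other virophages survive freezing, or that a cryoprotectant will protect these ones. Keep a live source going until a thawed aliquot has proved infectious.

If your virophage is a close relative of mavirus and you will need it beyond the next two weeks, make carrier clones while the filtrate is fresh, and freeze those.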